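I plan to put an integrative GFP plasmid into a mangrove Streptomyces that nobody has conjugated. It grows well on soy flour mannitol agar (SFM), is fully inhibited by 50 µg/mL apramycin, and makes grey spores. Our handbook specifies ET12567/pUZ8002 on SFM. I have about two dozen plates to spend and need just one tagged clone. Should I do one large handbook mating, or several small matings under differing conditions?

Best answer. Natural apramycin resistance is the usual fear with a wild isolate, but yours is sensitive, so selection should work.

What matters more is that the handbook's choices were made for other organisms. Scaling up helps when success is merely rare. With an untried recipient, a standard condition may be wholly unproductive, and more of it buys nothing.

In Streptomyces matings, the agar can be that condition. SFM can support growth and still give no exconjugants from an isolate that gives tens to hundreds per plate on casein starch agar. Nobody knows why, or how widely this holds, but the large mating could leave you abandoning a perfectly workable strain.

Take the second route, and vary the medium before anything else. Pour SFM and casein starch agar, each with 10 mM MgCl₂. On both, try ET12567/pUZ8002 and S17-1. The latter methylates its DNA, which some recipients restrict, but in others it yields ten to thirty times more. Use about 10⁸ spores and 10⁸ washed donor cells per plate. Five plates per combination leaves four for controls with donors lacking your plasmid.

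Overlay at 14–20 hours and wait at least ten days. Keep any shiny, creamy colonies that fail to sporulate, because the added salt can make real exconjugants look that way. Restreak them on selective agar without added magnesium or calcium, then check both integration junctions by PCR.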